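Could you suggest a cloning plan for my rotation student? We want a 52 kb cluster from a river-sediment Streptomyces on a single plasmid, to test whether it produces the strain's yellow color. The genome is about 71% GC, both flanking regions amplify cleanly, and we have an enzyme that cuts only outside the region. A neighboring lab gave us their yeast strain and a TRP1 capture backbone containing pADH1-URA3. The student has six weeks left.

The customary plan is to insert a pair of 50 bp hooks just after the promoter, but that risks weeks of transformations without a clone. Such small hooks probably recombine inefficiently, and the site cannot accept more than about 130 bp.

Since your flanks amplify, have the student make a 1 kb arm from each, staying inside the restriction fragment and retaining the outer genes' promoters. Take the existing cassette out of the backbone and reassemble it with one arm before pADH1 and the other after URA3, matching their chromosomal order and direction. Leave just a short linker between promoter and gene, containing a unique site for linearization.

Transform spheroplasts with 0.1–0.2 µg of cut vector and 2–4 µg of the genomic digest, then use tryptophan-free plates containing 1 mg/ml 5-FOA. You gain long homology and keep the counter-selection, because rejoining the cut revives URA3 while capturing the cluster deletes it.

The track record is short, so reserve time for PCR of the insert's ends and middle and for a diagnostic digest.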